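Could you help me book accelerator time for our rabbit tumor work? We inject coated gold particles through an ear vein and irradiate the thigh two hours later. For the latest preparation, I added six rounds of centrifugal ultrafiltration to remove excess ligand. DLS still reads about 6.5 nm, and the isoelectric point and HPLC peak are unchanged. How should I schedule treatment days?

Hold the booking until you have new clearance data. Those spins may have removed your smallest particles, and at this size an extra nanometer or two can sharply slow kidney filtration. DLS favors large particles, and all three of your checks could miss the change.

Compare the old and new gold by Taylor dispersion with ICP-MS. Resolve fragments with a multi-Gaussian fit, then use capillary radius r, mean elution time t and peak variance σ² to get D = r²t/(24σ²). The diameter is kT/(3πηD), where kT is thermal energy and η is viscosity.

Whatever that shows, follow both preparations at the treatment dose at 1, 2, 4 and 24 hours and 7 days, with at least three rabbits per point. Assay gold in blood, tumor, thigh muscle, skin, kidney, spleen and liver, following up increased liver uptake with enzymes and histology.

Book the beam for when blood and thigh tissue are low but the tumor is still loaded. Support for this concern comes from limited mouse work, so only your rabbits can supply the hour.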